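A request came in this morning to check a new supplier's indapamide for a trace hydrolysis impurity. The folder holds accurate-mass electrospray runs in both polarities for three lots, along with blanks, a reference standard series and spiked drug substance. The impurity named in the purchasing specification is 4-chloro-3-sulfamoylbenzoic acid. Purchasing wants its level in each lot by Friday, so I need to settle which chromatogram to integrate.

Indapamide splits into two pieces, and I should be clear which one I have. The aminoindoline piece oxidises easily and can appear chiefly at 147.0917 instead of 149.1073 in positive mode. My analyte is the acid piece, which has no such oxidisable amine, so there is no reason to look two hydrogens lower. I will use the normal [M−H]⁻ ion at 233.9633 in the negative-mode files, confirm its retention time with the reference, check spike recovery, and read each lot from the calibration line.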